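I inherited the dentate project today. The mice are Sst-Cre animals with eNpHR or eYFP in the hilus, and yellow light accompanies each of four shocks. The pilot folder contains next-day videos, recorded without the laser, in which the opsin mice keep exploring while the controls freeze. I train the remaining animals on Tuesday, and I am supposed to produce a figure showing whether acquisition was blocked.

Those videos could look the same if the mice learned but now need the silencing to remember. Disinhibited granule cells probably get recruited into the memory, and ordinary cues might not reach them. I need to bring the light back.

On Wednesday I'll run two minutes off, three on, and two off, without shocks, keeping Tuesday's fibers, wavelength, and power. Each mouse gets a clearly novel arena and the training chamber, counterbalanced, since some manipulations restore freezing only in the latter. The laser-off recall test goes last.

I'll subtract initial off-period percent freezing from light-on percent freezing, compare with the eYFP mice, and look for reversal in 30-second bins. I also need a pretraining check, three minutes off and three on, plus opsin mice shocked without light.

If freezing rises reversibly in either place, and only after pairing, a fear memory formed. If recall stays poor everywhere despite verified silencing and controls that learned, I can suggest impaired formation or consolidation. Other labs' findings are mixed, so I have to check this in our hands.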